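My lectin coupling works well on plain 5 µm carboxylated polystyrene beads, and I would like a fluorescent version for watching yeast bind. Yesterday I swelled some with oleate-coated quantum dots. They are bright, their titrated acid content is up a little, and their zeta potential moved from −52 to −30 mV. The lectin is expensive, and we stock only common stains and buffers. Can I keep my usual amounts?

Check first, because you may have only a third of your usual sites. Such dots lodge at the bead surface and seem to mask carboxyls, even as their oleate pushes titration upward. Your weaker negative charge is a warning, though it cannot quantify the loss.

A cleavable amine such as N-APPA would best match your chemistry, but toluidine blue will do for comparing batches. Run fluorescent, plain and solvent-only swollen beads in replicate. Stain with about 3 mM dye at pH 8 for 20 minutes and rinse until the washes are colorless. Release the bound dye in 1% SDS for 30 minutes, spin out the beads, and read the supernatant at 632 nm. Then wash, dry and weigh the pellet to account for handling losses.

Assuming one dye per carboxyl, nmol/mg equals 10⁶AV/(50,000lm), where A is absorbance minus blank, V is mL of extract, l is the path in cm and m is recovered mg. This bulky dye tends to read below a small amine. Use the fluorescent-to-plain ratio to center a small lectin dose series before committing your stock.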